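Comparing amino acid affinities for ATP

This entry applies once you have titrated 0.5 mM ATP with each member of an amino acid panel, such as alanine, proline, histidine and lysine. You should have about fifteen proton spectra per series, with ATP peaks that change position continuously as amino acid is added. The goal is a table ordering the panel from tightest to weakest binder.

1. Follow every resolved, nonexchanging ATP proton, and record which regions lack one. Relying on a single peak can reverse the order.

2. Fit the protons individually to reveal disagreement. Use δ = δ₀ + Δδmax·f, where f = L/(Kd + L) for excess amino acid at concentration L. When Kd nears the ATP concentration P, allow for depletion with f = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

3. Look for saturation in each curve. Leave straight lines unranked, because they fix only Δδmax/Kd. Check early plateaus and outliers for pH changes, metal binding and reference drift, all of which also move peaks.

4. Run several hundred refits, changing the initial guesses and deleting one random point, to find unstable estimates. Take confidence intervals from replicates or a bootstrap, since the refit spread is too narrow.

5. Decide whether to pool, which is the most consequential step. When protons agree, or the outliers have small or nearly linear shifts, fit one Kd to all curves, each with its own δ₀ and Δδmax. Rank that value and show the per-proton spread. A joint fit favors large, dependable shifts, whereas averaging lets poor curves distort the answer.

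6. Report apparent constants by proton when large, saturating shifts conflict, because pooling could conceal multiple occupancy or an artifact. Suspect this when intervals for their log Kd differences exclude zero or the joint fit leaves patterned residuals in those curves.

7. Sample the bootstrap distributions about 10,000 times, ranking each draw. Tabulate the placings to show how secure they are.

8. Exclude each proton in turn and rerank. Claim tighter binding only where the order persists. Otherwise, call it probe-dependent and identify the proton.

9. Verify important rankings by another experimental method, because pooling has yet to be validated for amino acid–nucleotide binding.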